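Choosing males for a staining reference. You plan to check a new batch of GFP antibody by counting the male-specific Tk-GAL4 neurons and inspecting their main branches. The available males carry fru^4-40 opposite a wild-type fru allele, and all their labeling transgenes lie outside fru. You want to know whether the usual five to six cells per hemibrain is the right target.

Check the sex and both fru alleles. A wild-type second allele is a problem in fru^M females: for unknown reasons, they show an incomplete labeled set, although fru^M/fru^4-40 females show the full one. A fru^FLP insertion would also need attention, since limited evidence from male counts indicates that it is hypomorphic.

Your flies are males with an intact fru copy and no tool at the locus. These neurons are normal in +/fru^4-40 males, so no new cross is needed. Stain them and judge the antibody against the usual count.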